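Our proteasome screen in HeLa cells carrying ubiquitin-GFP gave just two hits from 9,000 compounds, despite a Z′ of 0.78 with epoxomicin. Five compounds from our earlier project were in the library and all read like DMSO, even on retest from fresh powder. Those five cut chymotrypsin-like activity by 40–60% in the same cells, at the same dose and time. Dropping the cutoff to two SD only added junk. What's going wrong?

Most likely, your reporter can't see partial inhibition. Cells have considerable spare proteasome capacity, and ubiquitin-GFP typically accumulates only once roughly 80% of chymotrypsin-like activity is lost. At 40 to 60% inhibition, the remaining activity, helped by the trypsin-like and caspase-like sites, still clears it. Your Z′ only shows that you can detect near-complete blockade, and a lower cutoff can't recover compounds that give no signal.

Less likely, the five also suppress reporter expression, or their inhibition fades before GFP builds up, although your matched timing argues against the latter.

I'd proceed in this order:

1. Titrate epoxomicin from about 1 nM to 1 µM, measuring GFP and chymotrypsin-like activity in parallel at your screening time. Plot GFP against percent inhibition. If it stays flat through 60%, you have your explanation. If epoxomicin raises GFP at that level, add each of the five alongside it, since a drop would suggest suppressed expression or toxicity.

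2. If you want partial inhibitors, rescreen with a direct activity readout. Use your earlier assay if it scales, or cell-based Proteasome-Glo in 384-well plates after a one to two hour treatment. Suc-LLVY-AMC in lysate is cheaper, but misses permeability and suffers from compound fluorescence.

3. If you need to keep GFP, sensitize the cells with an epoxomicin or bortezomib dose just below where the signal rises, so that weak inhibitors push it over the threshold. That curve is steep, so check the dose with each cell batch.

4. Pilot either format with your five compounds scattered among DMSO wells. Calculate Z′ using a control that gives about 50% inhibition, and commit the library only once you recover the five reliably. Counterscreen new hits for viability and interference with the readout.

Keep your two existing hits and test them for direct inhibition. They may be strong proteasome inhibitors, or may act elsewhere in the pathway, such as on p97 or ubiquitination.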